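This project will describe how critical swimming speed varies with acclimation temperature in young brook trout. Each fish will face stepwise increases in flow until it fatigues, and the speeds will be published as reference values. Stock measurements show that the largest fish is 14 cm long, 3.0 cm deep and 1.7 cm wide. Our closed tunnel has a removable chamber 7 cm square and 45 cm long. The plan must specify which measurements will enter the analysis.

**Eligibility.** We will calculate blockage as body cross-section, A = π × depth × width/4, divided by chamber area. Reference values will come from runs near 2% or below. Our largest trout, at 4.0 cm², blocks about 8% of the existing chamber. Although this meets the conventional 10% limit, uneven flow and restrained tail movement could lower speeds by roughly a fifth.

**Apparatus.** The replacement's side will be √(A/0.02), rounded up to 15 cm. Screens will stand at least four body lengths apart, or 56 cm, to permit bursting and recovery. If pumping capacity forces a compromise, we will stay below 5% and label the values provisional.

**Adjustment.** Solid-blocking correction will not make tight-chamber runs eligible, because it restores little of the loss.

**Checks.** Overhead video will be screened for tail amplitude levelling off while frequency rises. These limits rest on juveniles of another species, and 5% is only a precaution. We will therefore validate any smaller chamber against one near 2%, using size-matched trout, separate calibrations, and identical increments and fatigue criteria.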